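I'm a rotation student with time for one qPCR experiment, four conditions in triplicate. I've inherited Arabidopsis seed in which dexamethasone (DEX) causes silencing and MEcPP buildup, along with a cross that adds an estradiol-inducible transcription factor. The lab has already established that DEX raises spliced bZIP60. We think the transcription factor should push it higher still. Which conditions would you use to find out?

The standard layout puts the cross on mock, each inducer and both, which confounds your factor with estradiol. Estradiol can push MEcPP-induced spliced bZIP60 down in plants that have no estradiol-responsive construct, despite unchanged silencing and MEcPP. That could cancel the very increase you expect.

Skip the unstressed conditions and put everything on DEX. Use the silencing parent with vehicle (A) or estradiol (B), and the cross with vehicle (C) or estradiol (D). Condition B has to be in this run, because little is known about the suppression and you need your own measure of it.

Treat everything together after germination, keeping estradiol as low and brief as reliable induction allows. Average Ct(reference) − Ct(marker) within each condition. Your factor's log2 effect is (D − C) − (B − A), which you should report with a confidence interval and test as the genotype × estradiol interaction in a two-way ANOVA. A flat response in the cross can mean enhancement if the parent drops.

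Finally, confirm equal silencing and compare A with C for leakiness or insertion effects. Your conclusion will apply only to stressed plants.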